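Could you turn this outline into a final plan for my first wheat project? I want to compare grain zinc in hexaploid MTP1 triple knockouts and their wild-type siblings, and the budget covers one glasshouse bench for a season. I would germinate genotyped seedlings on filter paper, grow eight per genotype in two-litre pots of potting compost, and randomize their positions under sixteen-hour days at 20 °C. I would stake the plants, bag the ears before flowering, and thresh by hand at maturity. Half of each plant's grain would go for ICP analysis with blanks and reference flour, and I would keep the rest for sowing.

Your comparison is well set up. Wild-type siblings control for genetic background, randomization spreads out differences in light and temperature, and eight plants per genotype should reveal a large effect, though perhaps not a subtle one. The compost needs more thought, because a shared medium need not be equally tolerable to both genotypes. Could its ordinary zinc content be too much for a plant missing a zinc storage transporter? You could not work out the answer from the gene's function. Experimental evidence suggests that triple knockouts in plain compost accumulate zinc in their anthers and carpels and usually set no grain. Hand pollination does not help, and even low-zinc soil can give normal-looking but sterile plants.

I would therefore fill all sixteen pots with sand and perlite in equal volumes and transplant straight from the filter paper. Give both genotypes a full nutrient feed three times a week, with ZnSO₄ held at 0.005 µM. This rescue has had little testing, so check that pollen stains black with iodine shortly before anthesis. Then bag, thresh, analyse and save seed as you outlined, bearing in mind that your comparison will describe plants on very little zinc.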